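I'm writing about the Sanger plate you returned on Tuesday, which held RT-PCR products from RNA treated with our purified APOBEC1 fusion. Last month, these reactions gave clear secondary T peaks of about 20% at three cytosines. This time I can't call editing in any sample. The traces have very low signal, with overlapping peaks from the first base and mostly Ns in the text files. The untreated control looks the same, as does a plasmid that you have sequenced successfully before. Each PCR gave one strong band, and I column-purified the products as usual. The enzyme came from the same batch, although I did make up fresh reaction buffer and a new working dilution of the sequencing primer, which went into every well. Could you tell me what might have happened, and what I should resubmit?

The new primer dilution is the most likely cause. Weak, overlapping peaks with mostly Ns are background noise from failed sequencing reactions, and the plasmid failed too, although it never met your enzyme or reaction buffer. These traces therefore say nothing about editing, and your PCR products are probably fine.

The primer may be too dilute, through a slip in units or an unmixed stock, or it may have come from the wrong tube. A 5 µM solution of a 20-mer should read roughly 30 ng/µL on a NanoDrop's ssDNA setting, though that won't confirm its identity. A fault in our run is less likely, and we can check that against the run control.

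Before repeating the whole plate, please send:

- A fresh 5 µM primer dilution in water, made from thawed, well-mixed stock, plus some of the suspect dilution.
- Enough plasmid, at about 100 ng/µL, to test with both dilutions and an independent primer.
- One treated and one untreated PCR product, at about 5 to 10 ng/µL, to run with the fresh dilution.

If the fresh dilution works, resubmit the remaining products without repeating the editing reactions. If only the independent primer works, reorder yours. If everything fails, we should investigate our side and recheck the template concentrations.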